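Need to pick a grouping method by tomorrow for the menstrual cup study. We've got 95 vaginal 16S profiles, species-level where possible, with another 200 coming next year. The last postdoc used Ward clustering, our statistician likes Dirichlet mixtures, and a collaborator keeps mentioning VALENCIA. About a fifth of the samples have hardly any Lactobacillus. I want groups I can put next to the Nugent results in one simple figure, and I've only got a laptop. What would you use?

I'd use VALENCIA. It assigns each sample independently to a reference community state type (CST), so next year's 200 won't change today's labels, and it runs in seconds on a laptop.

1. Download the Python script and reference centroids from the Ravel lab's GitHub. Prepare a CSV with sample ID, total reads and counts per taxon.
2. Match your taxon names to the reference, since mismatches can silently misassign samples. Watch for Fannyhessea versus Atopobium, BVAB1 and the renamed lactobacilli, and make sure L. crispatus and L. iners are resolved.
3. Run it, inspect the samples with the lowest similarity scores, and keep the same pipeline for next year.
4. Collapse to the five main types: I (L. crispatus), II (L. gasseri), III (L. iners), IV (low Lactobacillus) and V (L. jensenii). Even with only about 19 Lactobacillus-poor samples, show any IV-C separately and note their subtypes. IV-A and IV-B usually score high, whereas IV-C is mixed, and its rare Enterococcus (C2) and Staphylococcus (C4) subtypes most often score 0–3. Nugent scoring wasn't designed for these organisms, so recheck those slides for rods and cocci before assuming an error.
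5. Plot one bar per group, stacked by Nugent category (0–3, 4–6 and 7–10), with sample counts above.

Dirichlet mixtures would make a good sensitivity analysis once you have all 295, especially if many samples fit the reference poorly. Ward is mainly useful for reproducing the postdoc's results. Both can reshuffle groups when refitted with new samples.

If your lactobacilli won't resolve to species by tomorrow, use Lactobacillus-dominant (at least 50%) versus non-dominant for now.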